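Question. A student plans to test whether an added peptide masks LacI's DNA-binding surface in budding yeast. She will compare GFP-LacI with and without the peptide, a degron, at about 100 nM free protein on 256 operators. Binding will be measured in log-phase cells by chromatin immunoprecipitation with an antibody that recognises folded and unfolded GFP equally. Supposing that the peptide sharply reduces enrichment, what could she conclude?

Model answer. Immature GFP is the obvious objection to a short-lived fusion, but this antibody does not need a mature fluorophore.

The difficulty is that an occupancy measurement is being used to judge affinity between proteins with different lifetimes. Occupancy reflects every process that clears a site, including destruction of its occupant. The slower the natural release, the more that destruction counts.

LacI releases operators slowly, so the degron could lower enrichment while leaving the binding surface untouched. Her result would show reduced occupancy, but calling it masking would be premature. Turnover is the probable cause, with direct interference still a possible contributor.

The essential point is that degradation can serve as an additional off-rate, so equalising free protein does not equalise binding. To test masking, she should compare the purified proteins on operator DNA, where nothing degrades them. Similar affinities would argue against it. For work in cells, she should measure a separate binding curve for each variant. Where she simply needs full operators with little free protein, she should use stable LacI from a weak promoter.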